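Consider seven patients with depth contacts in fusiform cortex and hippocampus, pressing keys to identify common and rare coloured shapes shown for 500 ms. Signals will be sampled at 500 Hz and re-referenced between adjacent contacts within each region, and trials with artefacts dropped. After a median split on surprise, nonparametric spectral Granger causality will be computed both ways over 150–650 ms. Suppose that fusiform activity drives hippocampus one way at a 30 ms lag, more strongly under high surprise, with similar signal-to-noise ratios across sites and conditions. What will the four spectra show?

I first ask whether anything could manufacture a reverse influence. Unequal noise can do that, because the cleaner channel tends to look like the driver, and a shared reference can add spurious coupling. Here the signal-to-noise ratios are similar and each region has its own bipolar derivation, so neither should be large enough to flip the direction. Measurement noise may still leave a little reverse leakage.

Next I check the timing. A 30 ms lag spans 15 samples and only 6% of the window, so it is well resolved and well contained. The 500 ms window gives roughly 2 Hz resolution before taper smoothing, which blurs the lowest frequencies but preserves directionality.

The window also contains evoked activity, including the start of the offset response. Responses with different latencies can mimic directed influence, so I would check the result after subtracting each condition's average waveform. To overturn the pattern, though, they would have to outweigh a real drive, and nothing given suggests that. The median split also keeps trial counts, and therefore estimation bias, about equal.

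I expect the fusiform-to-hippocampus spectrum to be highest under high surprise, and lower but above its null level under low surprise. Both hippocampus-to-fusiform spectra should lie near a small positive floor, comparable to trial-shuffled estimates, with little difference between them. The forward influence will appear at whichever frequencies carry the transmitted activity, since a 30 ms lag does not itself imply a 33 Hz peak.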